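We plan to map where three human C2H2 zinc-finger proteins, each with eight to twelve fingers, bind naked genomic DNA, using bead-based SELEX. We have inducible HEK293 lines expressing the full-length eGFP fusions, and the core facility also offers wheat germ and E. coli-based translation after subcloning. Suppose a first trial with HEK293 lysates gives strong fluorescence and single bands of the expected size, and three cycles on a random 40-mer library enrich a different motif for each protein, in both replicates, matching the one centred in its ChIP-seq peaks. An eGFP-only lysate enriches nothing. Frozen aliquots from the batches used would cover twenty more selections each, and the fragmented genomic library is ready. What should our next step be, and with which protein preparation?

The HEK293 lysates contain fluorescent fusions of the expected size, and each selects its own motif in both replicates. Those motifs match the ones centred in the ChIP-seq peaks, while eGFP alone selects nothing. The evident next step is to put the genomic library through the same preparations.

If that produced a misleading map despite good technique, my first suspect would be something else in the lysate, such as an endogenous partner that binds DNA and comes down with the fusion. Such a partner could even explain agreement with ChIP-seq. But it would take different partners to produce three different motifs, each surviving the washes, when these proteins have their own long DNA-binding arrays. Direct binding is much the simpler reading.

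Residual cellular DNA could compete for protein, but it lacks library adapters and should not amplify, and it evidently did not prevent the trial from working. Carried-over histones seem unlikely to assemble much chromatin under ordinary binding conditions. Long arrays may use only some fingers on random 40-mers, but that is a limitation of the short library, and genomic fragments should offer their extended natural sites.

Would another expression system help? Wheat germ or bacterial translation would remove human partners, at the cost of subcloning and fresh uncertainty about whether eight to twelve fingers are fully translated, folded and loaded with zinc. I would be exchanging demonstrated activity for an untested preparation to solve a problem for which I see no sign. Twenty selections per batch is ample, and using the same batches avoids new expression variability.

I would go ahead now with genomic SELEX in duplicate, using the frozen HEK293 lysates and the trial conditions. I would carry the eGFP-only lysate through alongside them and sequence the input library, because genomic fragments bring their own background and representation biases. I am quite confident that this will give usable maps for all three proteins.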